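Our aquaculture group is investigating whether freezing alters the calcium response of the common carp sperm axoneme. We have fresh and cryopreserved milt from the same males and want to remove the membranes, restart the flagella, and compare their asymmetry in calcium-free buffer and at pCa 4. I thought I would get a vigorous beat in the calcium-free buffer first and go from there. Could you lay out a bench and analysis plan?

Most people optimize without calcium and add it afterward, but a recipe chosen that way can leave the calcium samples motionless. In zebrafish, increasing ATP accelerates beating while reducing the share of cells that restart, and 150–200 µM can prevent beating at pCa 4. Evidence for that limit is slim, and carp may tolerate far more, so test it directly.

1. Make a starting base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Demembranate milt in 20 volumes of base with 0.1 mM EGTA. Hold it on ice and use it within an hour.
3. Reactivate in 10 volumes of base with 50 µM ATP, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM CaCl₂ (nominally pCa 4). ADP makes frequency more consistent.
4. Before the real experiment, compare 50, 100, 150 and 200 µM ATP in both solutions at fixed ADP, extending upward if carp tolerate it. Score the fraction beating apart from frequency.
5. **Select the ATP level with the most steadily beating cells in calcium, and use it for every sample.** This choice matters most, so accept a slower beat. If only calcium samples fail, reduce ATP before blaming calcium alone. Titrate again if you change buffers.
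6. Film head-attached cells with free flagella at about 100 frames per second, or faster if needed to trace at least five frames across one cycle.
7. Pool each flagellum's tangent angles θ and fit them against arc length s as θ(s) = κs + b. Use |κ| as asymmetry. Residuals should oscillate symmetrically, and skew suggests analyzing regions separately.

Check whether fresh sperm beat nearly symmetrically in EGTA and more slowly and asymmetrically in calcium, as zebrafish sperm do. Report the fraction beating with each group's waveforms, and do not treat these frequencies as physiological.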